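Have you noticed how seldom a blocker does just one thing? Gadolinium is used to silence an inward sodium leak in neurons and so reveal its size. With calcium and magnesium lowered, it probably silences an outward current too, and the subtraction comes up short.

Likewise, a drug against the cell-cycle enzyme CDK4 lowers growth-associated proteins, yet high doses bring some back, probably by inhibiting sister enzymes and arresting cells later in the cycle. Both measurements blend intended and unintended actions. That brings me to your proposal.

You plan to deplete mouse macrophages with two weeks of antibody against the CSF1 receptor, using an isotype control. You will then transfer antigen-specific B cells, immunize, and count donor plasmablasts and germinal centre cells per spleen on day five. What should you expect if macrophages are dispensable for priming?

You too are measuring by subtraction, which sweeps up every consequence of treatment. Your antibody is the blocker, and B cell abundance could be the hidden second input. Should it fall, both counts might drop with priming intact.

Clodronate liposomes can cause just such a spleen-wide B cell loss, though reports conflict and the reason is unknown. For your antibody, I only suspect it.

Please count total B cells with beads and report any loss separately. If there is one, express each subset relative to that spleen's B cells, provided unimmunized recipients show similar donor frequencies under both treatments. If macrophages are dispensable, those normalized responses should be about equal.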